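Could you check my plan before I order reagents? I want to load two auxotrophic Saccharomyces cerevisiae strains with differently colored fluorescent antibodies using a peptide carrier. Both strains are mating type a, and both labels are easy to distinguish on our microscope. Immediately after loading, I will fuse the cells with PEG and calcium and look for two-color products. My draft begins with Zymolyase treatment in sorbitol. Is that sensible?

Yes, keep that step. Digestion is wasted effort when its only purpose is protein uptake with Xfect peptide, which works about equally well in intact yeast and spheroplasts. Your cells must also fuse in PEG, however, and that requires their plasma membranes to touch.

Prepare spheroplasts as usual in about 1 M sorbitol, checking digestion by diluting a sample into water and watching for lysis. Maintain osmotic support during loading and washing, spin gently, and then add PEG and calcium. Image a mixture without PEG to see how often clumps resemble fusion products.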